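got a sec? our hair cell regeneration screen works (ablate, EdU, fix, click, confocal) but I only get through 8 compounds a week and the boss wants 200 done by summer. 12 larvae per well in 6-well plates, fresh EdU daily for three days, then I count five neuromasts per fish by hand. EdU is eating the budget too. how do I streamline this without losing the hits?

Screen on hair cell recovery first and save EdU and confocal for the hits.

- Ablate in bulk, then use 24-well plates with six larvae in 1 mL, one compound per well, at about 10 µM.
- At 48 hours, stain live with 0.005% DASPEI for 15 minutes and score five neuromasts from 0 to 2, blind, on a fluorescence stereoscope. Forty compounds a week is realistic.
- Put undamaged and ablated vehicle controls on every plate.
- Retest hits and borderlines with EdU in 0.5 mL for just the first 24 hours, when division peaks.

First, rerun a few compounds you've already scored, plus DAPT as an enhancer, to check sensitivity. If scoring misses them, count YO-PRO-1 labeled cells in three neuromasts instead. Compounds that change only proliferation can still slip through.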